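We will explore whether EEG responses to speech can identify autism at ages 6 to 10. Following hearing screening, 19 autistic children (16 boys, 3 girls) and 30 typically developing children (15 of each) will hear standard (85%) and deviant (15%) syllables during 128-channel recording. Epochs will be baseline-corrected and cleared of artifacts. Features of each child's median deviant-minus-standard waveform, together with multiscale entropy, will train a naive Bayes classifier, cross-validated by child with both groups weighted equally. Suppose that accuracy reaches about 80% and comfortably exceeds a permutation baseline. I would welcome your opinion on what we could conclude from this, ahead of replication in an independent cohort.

Cross-validating by child prevents one participant's data from appearing in both training and testing, and equal weighting puts chance at 50%. The groups do differ in sex ratio, so it is worth asking how well a classifier could do by recognising boys. Calling every boy autistic and every girl typically developing would correctly classify 16 of 19 autistic children and 15 of 30 controls, a balanced accuracy of 67%. That ceiling requires reading sex perfectly from the EEG, which is implausible with these features at this age. Getting sex right 70% of the time would yield only about 57%. The imbalance might contribute a little, but it cannot reasonably account for 80%.

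With 49 children, the accuracy itself is uncertain by roughly ten percentage points or more either way, which your replication will narrow.

You could conclude that these speech-evoked EEG features carry information distinguishing autistic from typically developing children in this sample. That would be a promising preliminary result, and good grounds for testing the fixed classifier in an independent cohort.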